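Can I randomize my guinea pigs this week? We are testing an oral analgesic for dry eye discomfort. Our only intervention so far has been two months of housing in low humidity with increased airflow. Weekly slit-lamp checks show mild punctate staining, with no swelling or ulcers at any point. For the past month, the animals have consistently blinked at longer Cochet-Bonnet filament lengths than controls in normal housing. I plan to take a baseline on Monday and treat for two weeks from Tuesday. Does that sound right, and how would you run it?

Yes, start on Monday. Baseline timing becomes a trap when guinea pigs are induced with continuous 0.2% benzalkonium chloride plus scopolamine. Those corneas pass through acute injury and near-anesthesia around day 10, then become hypersensitive by about day 21, so an early baseline confounds treatment with that change. Your animals have only been exposed to dry air. They have had no such chemical injury, and you already have a stable phenotype, so an ordinary parallel-group design will do.

1. On Monday, count spontaneous blinks and measure eyelid opening before anything touches the eye. Use the same room conditions and time of day for all later sessions.

2. Touch the central cornea with the filament at 60 mm. Reduce the length by 5 mm at a time, and record the first length that gives a blink on two of three touches. Longer lengths mean greater sensitivity. Do tear tests and staining afterward.

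3. Randomize the dry eye animals to analgesic or vehicle, balancing baseline sensitivity. Keep the normally housed animals as your healthy reference, and mask the examiner to treatment.

4. Begin dosing on Tuesday and leave the housing conditions unchanged, since restoring humidity could improve the eyes by itself. Continue your usual welfare checks and humane endpoints.

5. Test all groups on the same days, at a fixed interval after dosing. Repeat the slit-lamp examinations, and watch for sedation, because a drowsy animal may respond less without having less pain.

6. Compare final thresholds between drug and vehicle, adjusting for baseline. Average the two eyes or use a model that accounts for their pairing, since the animal is what you randomized.

If treated animals move toward the healthy range relative to vehicle, stay alert, and show no corneal deterioration, you can reasonably interpret that as analgesia. An extra waiting period would only prolong their discomfort.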